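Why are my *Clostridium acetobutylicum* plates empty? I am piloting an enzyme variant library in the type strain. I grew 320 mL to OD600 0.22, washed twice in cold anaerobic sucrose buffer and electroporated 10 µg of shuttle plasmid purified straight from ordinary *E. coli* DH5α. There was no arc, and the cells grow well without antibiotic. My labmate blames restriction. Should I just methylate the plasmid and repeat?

Yes. Culture age is worth suspecting when poor yields come from cells taken near OD600 1, but yours were at 0.22, already in early exponential phase. Ordinary DH5α does not protect DNA against this strain's Cac824I restriction enzyme, so your labmate's diagnosis fits. Pass the plasmid through *E. coli* expressing the Φ3T I methyltransferase, confirm that it resists Fnu4HI digestion and repeat with the same cell preparation method. Young cultures do not deliver high efficiency in everyone's hands, so measure yours with a methylated control before using the library.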